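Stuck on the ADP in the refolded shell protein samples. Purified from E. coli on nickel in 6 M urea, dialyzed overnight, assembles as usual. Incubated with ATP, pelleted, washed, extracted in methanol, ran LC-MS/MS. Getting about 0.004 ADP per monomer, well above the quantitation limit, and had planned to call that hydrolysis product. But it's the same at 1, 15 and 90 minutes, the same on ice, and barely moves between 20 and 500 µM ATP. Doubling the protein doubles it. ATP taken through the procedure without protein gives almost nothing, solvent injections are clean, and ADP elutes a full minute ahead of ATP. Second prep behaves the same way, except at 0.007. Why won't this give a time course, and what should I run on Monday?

Most likely the ADP came with your protein from E. coli. Traces of ADP and ATP can survive 6 M urea and dialysis, and an ATP-only blank misses them. Yours tracks protein and batch but ignores time, temperature and ATP, and 0.4% occupancy needs only trace carryover. Don't call it hydrolysis yet.

On Monday, run both preps without ATP, both extracted directly and through the full procedure, alongside your usual reaction. Equal ADP per recovered monomer confirms carryover. If it needs added ATP, suspect tight binding of ADP contaminating the stock, or a fast single turnover, and repeat with repurified ATP. Subtract each prep's own full-procedure baseline, and claim only gains beyond replicate scatter.

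To test hydrolysis, run a time course with carbon-13-labeled ATP and measure labeled ADP against time-zero and no-protein controls. Quench the whole reaction, because washing discards released product. Include a mock purification to catch host ATPases.

Washing the column-bound protein with 6 M guanidine may reduce carryover, but remeasure the baseline afterward.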